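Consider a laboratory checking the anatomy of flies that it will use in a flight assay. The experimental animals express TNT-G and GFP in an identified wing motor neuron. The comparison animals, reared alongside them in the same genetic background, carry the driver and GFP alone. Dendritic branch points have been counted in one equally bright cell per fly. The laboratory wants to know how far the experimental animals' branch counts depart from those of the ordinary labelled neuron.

Dismissing this comparison as an underestimate would be a mistake. That worry arises when the sole baseline expresses IMPTNT-V, the inactivated toxin, which can alter branching slightly and so mask a small effect. These comparison flies carry no toxin construct, and already supply the baseline that the question requires. Proceed in the usual way by subtracting their mean count from the TNT-G mean and reporting a confidence interval, with each fly as one replicate. The result estimates the total change associated with expressing TNT-G, which is what the laboratory asked.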